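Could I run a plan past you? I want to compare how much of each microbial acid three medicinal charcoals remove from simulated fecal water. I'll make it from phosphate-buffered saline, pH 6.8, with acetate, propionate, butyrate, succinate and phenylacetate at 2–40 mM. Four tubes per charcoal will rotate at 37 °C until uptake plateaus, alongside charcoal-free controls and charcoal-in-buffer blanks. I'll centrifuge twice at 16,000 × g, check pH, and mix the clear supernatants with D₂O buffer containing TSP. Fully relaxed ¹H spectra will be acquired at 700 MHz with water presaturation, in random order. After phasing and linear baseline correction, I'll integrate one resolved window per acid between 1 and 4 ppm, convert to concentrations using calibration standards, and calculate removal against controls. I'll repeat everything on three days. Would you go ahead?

My first thought is whether anything besides adsorption could change these integrals. Charcoal can bind TSP, which would shrink the reference and inflate the apparent concentrations. Here, though, TSP goes in only after two hard spins have left a clear supernatant, so very little sorbent should meet it. The medium also contains no protein to bind the reference or produce a rolling baseline.

Next I picture the spectrum. At approximate shifts, I expect propionate at 1.05 ppm, butyrate at 1.55, acetate at 1.92, succinate at 2.40 and phenylacetate at 3.53. The propionate and butyrate signals near 2.2 ppm crowd each other, but neither is needed. All five useful windows are well separated at 700 MHz and far enough from water that presaturation should matter little, with the calibration standards absorbing any consistent attenuation. Full relaxation removes bias from differing recovery times. Medicinal formulations can release sweeteners or binders, which might overlap phenylacetate, but your charcoal-in-buffer blanks would show that directly.

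The chemistry in the tubes deserves a look too. Phosphate-buffered saline has modest capacity, and charcoals can shift pH, changing both ionisation and uptake. You are setting the medium to 6.8 and checking it afterwards, so a shift would not pass unnoticed. At that pH the acids are almost entirely ionised, making evaporation minor, and the charcoal-free controls account for losses to the tubes. Running to a plateau prevents a slow charcoal from being mistaken for a weak one.

Finally, the acids will compete for surface, and phenylacetate will probably be removed much more strongly than acetate. That competition belongs in the comparison, since you are asking about removal from this mixture. Millimolar starting concentrations also leave enough signal to measure substantial depletion.

Yes, I would go ahead as planned. The risks I can identify are either small under these conditions or already exposed by your controls, and I am fairly confident the results will give a sound comparison of the three charcoals in this simulated fecal water.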